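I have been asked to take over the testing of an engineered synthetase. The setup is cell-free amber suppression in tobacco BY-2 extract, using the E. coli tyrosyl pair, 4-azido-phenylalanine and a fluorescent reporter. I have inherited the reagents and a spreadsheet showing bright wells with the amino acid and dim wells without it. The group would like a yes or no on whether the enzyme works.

My first instinct is to say yes, but would the spreadsheet look different if the enzyme were dead? Possibly not. This extract can support suppression with just the azide and the suppressor tRNA, probably because tobacco synthetases do the charging. That signal also vanishes without the amino acid. Above all, I need a reaction that lacks only the added enzyme.

First, I will get purified synthetase. Carrying it over in lysate that is still expressing it can wipe out most of the yield, probably through competition for expression machinery.

Second, I will set up five conditions in replicate: complete (C), no synthetase (H), no analogue, a reporter without the amber codon (R), and a blank without template. I will start at 5 mM analogue, 25–75 nM PCR-generated tRNA template and 1–5 µM enzyme.

Third, I will subtract the blank and calculate total suppression as C/R, host-only suppression as H/R, and the gain as (C − H)/R. The routes share tRNA and ribosomes, so I cannot call that gain a rate or my enzyme's share of the product.

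Fourth, I will answer yes only if C reproducibly beats H. A tie or a flat titration could mean either inactive or masked enzyme. If both sit near R, I will lower the analogue or tRNA and titrate again from zero enzyme. If H is at background, the inherited comparison was adequate.

Fifth, if the enzyme accepts O-propargyl-tyrosine, I will cross-check with that, giving it its own omission controls. I only know of the host route for the azide.

Finally, I will verify the product by click labeling or mass spectrometry, which tells me what went in but not which enzyme loaded it.

The host explanation rests on sparse fluorescence evidence, so I will repeat these controls for every new analogue, tRNA or extract.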